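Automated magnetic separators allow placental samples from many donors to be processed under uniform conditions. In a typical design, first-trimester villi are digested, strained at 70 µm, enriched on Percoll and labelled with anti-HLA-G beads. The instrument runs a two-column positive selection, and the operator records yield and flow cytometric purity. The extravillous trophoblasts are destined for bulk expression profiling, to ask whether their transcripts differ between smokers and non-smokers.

Automation standardises selection, but the positive fraction still needs to be inspected and separated by size. Digested villi shed syncytiotrophoblast fragments about 25–80 µm wide, each containing several to a dozen or more nuclei. They show weak HLA-G staining and can travel with the target cells through straining, Percoll and both columns. Whether they are held by antibody or physically trapped is unsettled. Flow cytometry offers little assurance, because it may exclude them or include them among positive events.

Because fragments are rich in RNA, a few percent by number could supply a tenth or more of a library. Uneven carryover between donors may then resemble regulation of hormone genes. Each sample should be treated as follows.

1. Hold the positive fraction on ice in about 1 mL of buffer.
2. View a Hoechst-stained portion by fluorescence and bright field. Tally several hundred objects, and measure the diameters of the mononucleated cells and multinucleated bodies.
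3. Disperse the fraction in a dish and withdraw the large bodies by micropipette under the microscope. Retain some as a syncytial reference.
4. Where picking is impractical, test a mesh of around 20 µm, guided by the measured diameters. A 40 µm mesh admits small fragments, whereas fine meshes may retain large target cells.
5. Count again. Zero fragments in 600 objects indicates less than about 0.5% with 95% confidence. Set aside cells for HLA-G and hCGβ staining.
6. Centrifuge for 5 minutes at 300 × g and 4°C, wash with 1 mL cold PBS, centrifuge again, aspirate and lyse at once.

A successful preparation expresses HLA-G and MMP2 strongly and CGB genes far more weakly than the reference. CSH1 and PSG transcripts cannot establish contamination, since extravillous cells also express them. The supporting evidence is limited, and filtration and working volumes should be validated locally by checking recovery and purity.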